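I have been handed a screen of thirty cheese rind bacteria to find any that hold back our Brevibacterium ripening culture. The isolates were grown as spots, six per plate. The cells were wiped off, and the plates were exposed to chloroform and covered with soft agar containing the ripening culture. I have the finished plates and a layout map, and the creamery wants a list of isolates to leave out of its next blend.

My instinct is to blame whichever spot lies nearest each clearing, but that assumes the inhibitor stayed put. A peptide that barely enters agar can sit on top, and the pour may drag it into streaks and distant islands. I could exclude a harmless isolate while writing off the real producer's trail as torn agar.

So I will examine each plate to its rim, listing cleared footprints, attached streaks and isolated patches separately. Any isolate whose footprint is crossed by a streak or patch stays unresolved.

The step that matters most is regrowing the suspects one per plate, beside a plate with no producer. Wherever the source is doubtful, all six are suspects. I will outline footprints before wiping and pour replicates from different, recorded sides. Inhibition must come back, though its shape may change. Trails that turn with the pour would suggest displacement, while similar gaps on the blank would implicate my overlay.

This behavior is known from only a few Bacteroides peptides, so those replicates will also show whether it applies here. The creamery gets a yes or no for each isolate, without a ranking by cleared area.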